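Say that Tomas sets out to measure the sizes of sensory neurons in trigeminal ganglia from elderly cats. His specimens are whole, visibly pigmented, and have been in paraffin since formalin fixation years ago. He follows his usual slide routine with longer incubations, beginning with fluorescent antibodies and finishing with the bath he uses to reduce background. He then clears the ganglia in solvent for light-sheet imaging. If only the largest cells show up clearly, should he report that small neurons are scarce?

Copper sulfate, a common background treatment, suppresses specific signal when it follows immunolabeling in thick archival human tissue prepared for solvent clearing. Applied beforehand, it largely removes autofluorescence and leaves the signal intact. Tomas should assume cat ganglia share the risk and hold his conclusion. Since labs report different outcomes, he should image spare pieces identically with copper first, last and omitted. Copper first should give the best contrast. If it does, he should measure sizes in new ganglia that are bleached, copper-treated, thoroughly washed and then stained.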